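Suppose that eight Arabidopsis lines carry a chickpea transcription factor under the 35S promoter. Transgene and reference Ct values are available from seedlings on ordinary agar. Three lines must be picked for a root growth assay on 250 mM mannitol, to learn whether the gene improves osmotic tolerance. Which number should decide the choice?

Ranking the available values could favor lines whose transcript fades on mannitol, concealing any protection. At steady state, abundance equals transcription rate divided by the decay constant. Stress can change both, even with 35S, so control abundance cannot determine stressed abundance.

Because PCR ideally doubles its product each cycle, relative abundance is proportional to 2^−ΔCt, where ΔCt = Ct(transgene) − mean Ct(stable references). Dividing stressed by control abundance gives retention = 2^−(ΔCt mannitol − ΔCt control).

Therefore, measure three independent pools per line on each medium, matching the assay's stage and timing. Choose the lowest mannitol ΔCt values and report retention.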